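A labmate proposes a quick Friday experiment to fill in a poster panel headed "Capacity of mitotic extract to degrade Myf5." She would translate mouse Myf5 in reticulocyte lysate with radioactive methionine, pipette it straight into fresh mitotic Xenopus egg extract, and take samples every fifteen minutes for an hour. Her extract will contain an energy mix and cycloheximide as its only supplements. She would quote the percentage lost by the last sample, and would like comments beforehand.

Her percentage would be too low for that heading. Mitotic Xenopus extract degrades lysate-made Myf5 more completely after phosphatase treatment, which delays its conversion to a stable, hyperphosphorylated form.

She should divide the translation into thirds. One stays untreated. One gets 30 minutes at 37°C with enough agarose-bound alkaline phosphatase to leave only the fastest band, and one gets the same incubation with plain beads. After spin-desalting each into 20 mM Tris-HCl, pH 7.5, she should add 2 µL to 18 µL of extract at 25°C and sample from time zero. The fraction remaining is the sum of all Myf5 bands divided by the initial sum. If plain beads change the outcome, that portion becomes her baseline for the phosphatase effect.

"Can I count on this working?" she might ask.

Yes, treatment increases degradation in this system, and her extract lacks microcystin, the phosphatase inhibitor that makes even treated Myf5 shift rapidly. Some protein will still shift, and the gain can vary between batches. She should repeat the comparison and put both treated and untreated curves on the poster.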